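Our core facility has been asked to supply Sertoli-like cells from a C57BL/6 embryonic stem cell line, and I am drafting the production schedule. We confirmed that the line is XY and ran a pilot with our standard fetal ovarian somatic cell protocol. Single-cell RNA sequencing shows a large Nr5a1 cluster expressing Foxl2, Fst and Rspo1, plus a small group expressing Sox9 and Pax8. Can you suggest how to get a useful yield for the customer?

Add the WNT inhibitor IWR1 at 20 μM on day 4. Your large cluster is ovarian, which is this protocol's normal outcome even in XY cells. Enriching the small group is unlikely to help, because Sox9 with Pax8 points to supporting-like cells that also arise in XX cultures.

Leave the earlier factors alone, including the CHIR99021 that induces Nr5a1, and preferably use 10% KnockOut Serum Replacement. The day 4 medium should still contain 20 ng/mL BMP4 and 2 ng/mL FGF9. You may be tempted to drop BMP4 because it promotes ovarian development in embryos, but WNT inhibition alone gives functional Sertoli-like cells with BMP4 present. More FGF9 will not do the same job. Order enough IWR1 for the full dose, since the commonly used 2 μM has not been shown to suffice.

Schedule collection for about day 8, and run a parallel batch without inhibitor. Before release, look for a population high in Nr5a1, Sox9, Amh and Dhh, with little Foxl2 or Pdgfra, and confirm it by AMH and PAX8 staining. Tell the customer that function in this line still needs testing by tubule transplantation.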